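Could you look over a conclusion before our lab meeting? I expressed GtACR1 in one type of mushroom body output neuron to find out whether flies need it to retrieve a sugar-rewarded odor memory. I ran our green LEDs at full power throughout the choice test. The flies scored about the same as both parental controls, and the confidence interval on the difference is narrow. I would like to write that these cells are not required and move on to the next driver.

Hold that sentence until you have tried dimmer light. A silencing phenotype can be present at a low dose and vanish at the highest, so your narrow interval describes full power alone. Adding flies there will not settle the question.

1. Repeat the test at 1, 5, 20 and 100 percent, with both parental controls at every level. This is the essential step.
2. Illuminate only during the choice, keep the timing fixed, and measure irradiance where the flies walk.
3. For each level, calculate the experimental mean minus the control mean, with a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction.
4. Check walking speed, because flies that barely move cannot express a choice.
5. Repeat any effective level in fresh flies, and extend the series if it lies at one end.

A replicated deficit in dim light supports a role in retrieval under those conditions. Reserve "not required" for negligible effects throughout, with inhibition verified by recording. Evidence on how often bright light hides an effect is thin, so let your own series decide.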